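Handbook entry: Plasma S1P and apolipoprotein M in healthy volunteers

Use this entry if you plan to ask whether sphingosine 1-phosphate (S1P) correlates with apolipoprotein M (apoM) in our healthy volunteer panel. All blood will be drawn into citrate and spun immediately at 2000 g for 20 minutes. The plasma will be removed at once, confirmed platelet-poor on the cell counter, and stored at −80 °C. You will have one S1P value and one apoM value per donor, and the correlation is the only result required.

Analyze these samples as they are, with an ordinary correlation.

1. Keep the panel's spin for every donor. Spin choice matters when concentrations are compared across protocols, since fresh citrate plasma from healthy people can read slightly higher after a long, hard spin than after a moderate one that removes most platelets. Labs differ on that result, so such comparisons call for platelet counts and split samples. Here there is one protocol and the only result is a correlation, which changes little after hard spins.

2. Accept the routine platelet counts. Plasma that is rich in platelets gives much higher S1P and a much weaker relationship with apoM. The panel's procedure already confirms that they have been removed, so a second spin is unnecessary.

3. Measure S1P and apoM in aliquots from the same draw, using the usual assay controls. ApoM carries S1P, and the two values should describe the same plasma.

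4. Correct both concentrations for the 10% citrate dilution. Scaling every value by the same amount leaves the correlation unchanged, but it keeps the recorded concentrations on a consistent basis.

5. Plot S1P against apoM, with one point per donor, and calculate the correlation with its confidence interval. Use Pearson's coefficient for a roughly linear scatter, or Spearman's if the values are strongly skewed. In healthy donors, expect about 0.6.

6. Apply no conversion factor. You are not transferring a reference value from another protocol, and a common multiplier could not alter the coefficient anyway.

7. Record the anticoagulant, force, spin time and storage temperature, so that readers know how the plasma was made. Then report the coefficient and its interval as the answer for this panel.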